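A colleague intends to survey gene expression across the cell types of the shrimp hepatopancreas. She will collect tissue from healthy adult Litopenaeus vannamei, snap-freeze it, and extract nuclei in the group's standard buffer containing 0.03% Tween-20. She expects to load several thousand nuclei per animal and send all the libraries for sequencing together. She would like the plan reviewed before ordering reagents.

Single-nucleus data arise when individual nuclei are captured and the RNA in each receives its own barcode, so the nuclei must reach the chip whole. That makes the extraction buffer the main thing to change. Bench experience with this frozen tissue is that Tween-20 preparations are too degraded to use, whereas mincing without detergent provides enough smooth, round nuclei to load. Those were separate preparations, and digestive enzymes, handling or sample quality could explain the difference. She should omit the detergent and also work fast on ice.

The following procedure is workable, though not necessarily optimal.

1. Make a stock of 146 mM NaCl, 10 mM Tris-HCl at pH 7.5, 1 mM CaCl₂ and 21 mM MgCl₂.
2. For mincing, mix 2 mL of stock with 20 µL of 2% BSA and 1.86 mL of nuclease-free water. For washing, dilute stock 1:1 with nuclease-free water and add RNase inhibitor to 40 U/mL.
3. Transfer 10–50 mg of tissue from dry ice directly into 1 mL of cold mincing buffer.
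4. Cut finely with spring scissors for one minute. Pipette for 30 seconds with a P1000, then 30 seconds with a P200.
5. Pass through 40 µm and 20 µm strainers, rinse the well and strainers with 1 mL of mincing buffer, and add 3 mL of wash buffer.
6. Spin at 500 g for five minutes at 4°C. Resuspend in 20 µL of wash buffer per milligram of starting tissue.
7. Look for unbroken outlines with trypan blue. Moderate debris need not block the chip.

Nuclei that look good can still give an unusable library, so she should freeze spares. For irreplaceable samples, she should first split spare tissue from two or three animals, process it identically with and without 0.03% Tween-20, and accept detergent only if intact nuclei per milligram are at least as numerous. RNA quality and a small sequencing run should then be checked before the rest is thawed. With those changes, I recommend going ahead.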